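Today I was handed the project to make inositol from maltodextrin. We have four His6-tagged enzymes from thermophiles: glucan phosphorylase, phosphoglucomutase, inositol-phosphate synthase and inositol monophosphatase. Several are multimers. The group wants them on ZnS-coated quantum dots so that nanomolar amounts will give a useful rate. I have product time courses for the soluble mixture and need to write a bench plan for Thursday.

The usual move would be to blend the enzymes and finish with dots, but that gives up any say in how the clusters grow. Tagged multimers grab and connect particles quickly, probably leaving little chance to rearrange. I want consecutive steps close together, so I'll load them as the chemistry runs. That should yield more flux than blending, whereas the opposite direction should yield less.

Tube A starts with buffer and all the dots. It receives phosphorylase, mutase, synthase and monophosphatase in turn, with a gentle mix and ten minutes for each.

Tube B follows that sequence too, but a quarter of the dots goes in ahead of every enzyme, with ten minutes separating all additions. With quantum dots I expect this to do better still, presumably because latecomers find bare surface.

Tube C is the blend, and tube D has no dots. I'll make each three times, equalize enzyme concentrations and the closing incubation, then add substrate and cofactors with the shaker off.

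Other groups have had inconsistent results, and the neighbor explanation is unverified. My early inositol rates will decide which recipe we keep.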